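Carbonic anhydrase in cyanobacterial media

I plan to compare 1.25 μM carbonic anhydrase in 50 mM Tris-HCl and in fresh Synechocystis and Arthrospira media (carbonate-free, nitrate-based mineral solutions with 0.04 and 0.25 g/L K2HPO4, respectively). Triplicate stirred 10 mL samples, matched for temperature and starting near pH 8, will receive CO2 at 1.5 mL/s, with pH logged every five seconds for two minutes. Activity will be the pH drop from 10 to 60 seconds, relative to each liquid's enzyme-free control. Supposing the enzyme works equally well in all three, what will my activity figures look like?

The pH-drop assay was developed for buffered solutions, where pH falls slowly enough to track CO2 hydration. Tris at 50 mM provides roughly 20 to 25 mM of proton-accepting base. These media contain only about 0.23 and 1.4 mM phosphate, and nitrate does not buffer.

Dividing by each control might seem to cancel this difference, but it works only while both curves are still reporting rate. The gas delivers roughly 6 mM of CO2 per second. Even if only a fraction dissolves, the enzyme will drive either medium through most of its pH fall before the 10-second reading. The slower control will have more of its fall left within the measurement window. Faster catalysis can therefore produce a smaller measured drop.

Tris should show clear activity, with an enzyme-to-control ratio above one. Both media will probably show ratios near or below one, meaning zero or negative activity after subtraction, despite equally effective enzyme. Their order is uncertain because the Synechocystis control will also approach its plateau early. For a valid comparison, add 50 mM Tris to both media, match the starting pH, and compare times to cross a fixed interval, such as pH 8.0 to 7.5, with faster logging.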